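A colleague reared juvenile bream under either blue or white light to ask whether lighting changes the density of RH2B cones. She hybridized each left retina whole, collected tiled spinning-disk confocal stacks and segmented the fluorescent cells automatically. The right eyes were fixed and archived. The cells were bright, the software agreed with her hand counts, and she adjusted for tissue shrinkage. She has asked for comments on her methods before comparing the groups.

Every cell she counted had first to stay attached through hybridization. That treatment appears to remove photoreceptors in patches while leaving the survivors brightly labelled. Confocal sectioning, accurate segmentation and shrinkage adjustment recover none of them, so a difference between groups could reflect damage. The densities should come from her archived eyes.

First, she should use the left retinas to establish identity, matching fluorescence to transmitted-light images in every region and scoring the cone type and positive fraction in intact patches. Each lighting group needs its own check, since light can alter opsin expression.

Next, she should orient the right retinas and mount them unhybridized, photoreceptor layer uppermost. An optical fractionator with roughly 200 systematic random sites is suitable, with closer sampling at peaks and a target coefficient of error below 0.1. Single cones and double-cone pairs get separate tallies, each divided by frame area in mm².

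Where virtually every pair has one RH2B member, RH2B density equals pair density, with each pair counted once. For partial expression, she could multiply pair density by mean positive members per intact pair in the corresponding left-eye region. That extension is untested and requires mirror-image eyes and genuinely negative dark cells. A localized subset of otherwise identical cones would need direct label maps from several fish, presented as likely underestimates.

She can then smooth with a Gaussian kernel matched to grid spacing and compare densities and peak positions between groups.

Finally, she should confirm about two pairs per single cone wherever the mosaic is square, and divide labelled by morphological density regionally. For uniform expression, ratios under one point to missing cells or failed labelling, although shrinkage can conceal both. Any trough deserves a brightfield inspection. Cell loss remains a proposed explanation with no standard correction, so these ratios are her best guide.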